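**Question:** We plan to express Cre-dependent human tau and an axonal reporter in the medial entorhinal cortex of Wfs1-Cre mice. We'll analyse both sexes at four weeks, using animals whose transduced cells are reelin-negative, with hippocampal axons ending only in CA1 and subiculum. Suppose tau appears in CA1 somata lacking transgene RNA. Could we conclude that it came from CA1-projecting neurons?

**Best answer:** You're naming a source population after one gene, which can be risky. Wherever another cell type shares a marker, its behaviour gets credited to the intended cells. This may explain why Wfs1-Cre alone doesn't confine tau to CA1: at AP −4.85, ML +3.45 mm, DV −3.3 gives CA1-selective spread, but −3.7 gives dentate spread with weaker CA1 labelling.

That mistake, however, needs a second population among the transduced cells. Yours are identified independently, by reelin status and by where their axons end, leaving no dentate-projecting group to confuse them with. So yes, count the tau-positive somata as usual and report evidence of transfer from CA1-projecting neurons.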